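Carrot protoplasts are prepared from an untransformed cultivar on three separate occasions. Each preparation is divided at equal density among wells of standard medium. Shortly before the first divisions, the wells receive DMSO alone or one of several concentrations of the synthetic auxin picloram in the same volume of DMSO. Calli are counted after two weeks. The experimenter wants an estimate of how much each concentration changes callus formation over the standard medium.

Each count arises from the number of cells plated, N, the baseline efficiency of their preparation, p, and a factor g set by exposure to the test agent. With g(0) = 1, the expected count at dose d is

C(d) = N × p × g(e + d),

where e is any exposure already present in the control. Dividing by the solvent well from the same preparation gives

C(d)/C(0) = g(e + d)/g(e).

The denominator matters when the agent is the product of an inducible transgene. Resting expression can then shift g(e) away from one, and identically treated wild type is needed at every dose to reveal it.

These carrot cells are untransformed, and picloram reaches them only by pipette. Hence e = 0, and the ratio reduces to g(d). Native auxin and medium hormones belong to the shared baseline.

Treated versus solvent is thus the right comparison. Calculate its logarithm within each preparation, average over the three, and back-transform the mean and its confidence limits, adjusting for the number of concentrations tested.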